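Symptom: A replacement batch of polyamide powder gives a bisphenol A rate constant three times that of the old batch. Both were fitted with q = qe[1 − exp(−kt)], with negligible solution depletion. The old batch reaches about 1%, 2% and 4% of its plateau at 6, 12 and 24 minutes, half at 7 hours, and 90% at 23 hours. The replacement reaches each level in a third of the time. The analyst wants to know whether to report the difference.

Diagnosis: A fit through zero can distort such a comparison when a burst of diffusion into the polymer supplies much of the load at the outset. The earliest readings would then be too high for the curve that describes the later ones. Here they grow from zero in proportion to time, and a single constant, about 0.1 per hour for the old batch, describes the beginning, middle and end. Neither powder shows a burst.

Action: Keep the existing fits, and report the threefold difference with its uncertainty from replicates.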